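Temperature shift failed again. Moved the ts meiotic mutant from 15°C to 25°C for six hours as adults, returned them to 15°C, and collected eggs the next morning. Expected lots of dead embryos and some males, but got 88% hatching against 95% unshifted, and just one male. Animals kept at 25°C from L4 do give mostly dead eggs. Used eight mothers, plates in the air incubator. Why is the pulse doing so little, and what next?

You most likely collected too early. If the gene acts in pairing, synapsis or recombination, the next morning's eggs came from nuclei already past that step during the pulse. Early prophase nuclei need roughly two to three days, possibly longer, to become eggs at 15°C. If you still have the mothers, keep transferring them.

The pulse may also be too short. Plates can take an hour or so to warm in air, and some ts proteins inactivate slowly or recover in time to rescue the nuclei. Your L4 result shows that the allele and incubator work.

Next time, put young adults on prewarmed plates for 6, 12 or 24 hours, using about ten singled mothers each. Return them to 15°C and transfer every 12 hours for four to five days. Include unshifted mutants, pulsed wild type and adults left at 25°C. Score hatching two days after each transfer, and males once grown. Start young so that sperm last through the late collections.

A delayed wave of dead eggs after six hours means it was collection timing, while an effect only with longer pulses means it was duration. If only continuous heat works, suspect recovery on cooling, and stain gonads straight after the pulse for pairing or synapsis defects. If even that treatment does little in adults, pulse L4s instead.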